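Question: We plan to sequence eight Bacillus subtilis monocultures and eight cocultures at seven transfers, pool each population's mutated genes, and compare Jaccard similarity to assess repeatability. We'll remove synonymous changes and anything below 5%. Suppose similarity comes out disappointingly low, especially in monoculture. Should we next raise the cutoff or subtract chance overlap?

Best answer: First ask what else your ratio counts. Background that feeds a score can separate groups whose real signal is equal. In fluorescence binding assays, leftover nucleic acids mimic binding, probably by thickening the sample, and clarifying it by centrifugation leaves them behind.

Your background could be mutations appearing at just one transfer. Private ones enlarge the union but not the intersection, so a surplus in monoculture would fake lower repeatability. Brief spikes can clear a higher cutoff, and chance overlap is tiny.

Instead, tally detections per mutation before grouping by gene. Calculate similarity with everything, then with mutations found at two or more transfers, permuting population labels for each test. If monocultures have more transient-only genes and the gap collapses, transients probably explain it. Report both versions.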